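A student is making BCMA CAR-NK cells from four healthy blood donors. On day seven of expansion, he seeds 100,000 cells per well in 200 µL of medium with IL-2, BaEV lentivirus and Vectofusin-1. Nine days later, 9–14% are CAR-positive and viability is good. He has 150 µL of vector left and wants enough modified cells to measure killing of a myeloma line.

**1. Should he simply use more vector per well?**

No. Transduction rises much more slowly than dose, so he would waste his supply. He should replace Vectofusin-1 with enough methylcellulose to lift viscosity from about 0.8 to 3 centipoise (cP). This typically gives severalfold more transduction than plain medium and exceeds what the enhancer offers. Combining them brings no further gain.

**2. How does he set this up?**

He dilutes 3% methylcellulose (about 56 kDa) to 0.1–0.8% and records capillary flow times at 37°C. Multiplying each sample-to-water time ratio by 0.69 estimates cP, and interpolating log viscosity gives the required concentration. Supposing that it were 0.45%, each 200 µL well would include 30 µL of stock. He incubates cells and vector in this mixture with 100 U/mL IL-2 and washes after 24 hours.

**3. Would a thicker mixture or a second day help?**

Neither should help, because the response peaks near 3 cP and one day suffices. The evidence covers few donors, so he should verify day-nine expression, viability and killing against unthickened controls.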